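Dear student,

Whenever several things add up to one measurement, calling it by the name of one of them makes that one look too large.

Anatomists judge software that aligns brain slices to an atlas by how far apart an expert's matching landmarks end up. The expert misplaces points too, and her error can account for most of the distance. Marking again won't expose a consistent mistake, so the software takes the blame.

Bacteriologists judge polysaccharide production by how much Congo red settles out with their cells. When gentamicin is present, dye can settle as a precipitate as well, and the polysaccharide takes the credit. The mechanisms are unrelated, but neither total reveals how it divides. Now consider your own plans.

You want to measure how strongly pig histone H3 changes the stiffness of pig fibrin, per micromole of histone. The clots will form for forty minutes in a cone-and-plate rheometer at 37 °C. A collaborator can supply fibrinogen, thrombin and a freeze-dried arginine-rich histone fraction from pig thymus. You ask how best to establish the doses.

The powder's weight would be your landmark distance or your missing dye. H3 supplies part of it, while any histones isolated alongside supply the rest, like the expert's slips or the precipitate. Counting it all as H3 would inflate the dose and could assign H3 a stiffening that it never caused.

I can't tell you what the pig fraction contains. However, its calf counterpart, type VIII-S, is mainly H4 and H2 variants, with so little H3 that even "H3-enriched" is unsafe. Settle the matter for your lot with LC-MS/MS and a quantitative immunoblot against purified standards, since the look of a clot won't settle it. H3 in µM is then its measured mass fraction times total mg/L, divided by 15.3. Even a correct molarity can't separate the effects of proteins added together. Unless the lot proves to be essentially pure H3, dose it by mass as mixed core histones, and use recombinant or individually purified H3 for your question.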